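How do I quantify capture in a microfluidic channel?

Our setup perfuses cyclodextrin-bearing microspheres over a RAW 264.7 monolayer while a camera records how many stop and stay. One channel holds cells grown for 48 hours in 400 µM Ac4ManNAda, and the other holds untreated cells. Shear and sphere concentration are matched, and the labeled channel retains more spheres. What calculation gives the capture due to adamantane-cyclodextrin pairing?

Most people would subtract the untreated channel, but that assumes the cells differ only by a passive handle. Your treatment also activates them. CD11b climbs, and CD86 and F-actin approach what lipopolysaccharide (LPS) produces, even though nitric oxide stays at baseline. Matching shear does not correct for that.

Seed three channels from one labeled flask. Perfuse plain spheres, cyclodextrin spheres, or amantadine-preblocked cyclodextrin spheres, and count captures per cell, since labeling slows growth. Recognition equals cyclodextrin capture minus plain capture. Blocking should shrink it, though amantadine can wash off. Add an untreated channel with plain spheres, and subtract its value from labeled-cell plain capture to estimate activation. Its size under flow is not established, so measure it.

In cyclodextrin-free wells, compare the label with tag-only controls (amantadine and adamantanecarboxylic acid, up to 800 µM), sugar-only controls (2 mM ManNAc and 400 µM Ac4ManNAc), and LPS. Check the label for endotoxin, and normalize the three markers to vehicle. Soluble tags should reproduce part of the response and ManNAc should not, implicating the cage.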